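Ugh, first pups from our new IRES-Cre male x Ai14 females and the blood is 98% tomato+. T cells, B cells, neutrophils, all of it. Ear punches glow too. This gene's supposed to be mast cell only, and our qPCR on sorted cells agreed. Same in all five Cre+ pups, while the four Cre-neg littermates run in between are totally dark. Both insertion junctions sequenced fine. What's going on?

My best bet is that your gene is briefly expressed in the early embryo. Ai14 permanently marks every descendant of a cell that once made Cre, so your adult qPCR and the reporter can both be right.

These are the causes worth considering, likeliest first:

1. The locus is active in development, either early enough to label the whole mouse or in blood progenitors. The fix is CreERT2 at that locus, induced in adults, or a different driver.
2. There is an extra donor copy, in tandem or elsewhere, which good junction sequences don't exclude. An unlinked copy can be bred away, while a concatemer usually means using another founder.
3. A retained selection cassette, if your design had one, is disturbing expression. Remove it with Flp if it is FRT-flanked.

Recombination in the father's germline doesn't explain this, because the reporter came from the mothers. The dark littermates also argue against reporter leak or cytometer carryover.

Start by sectioning ear, liver, muscle and brain from one positive pup with a CD45 stain. A glowing punch alone doesn't prove global recombination, because ear skin is full of mast cells and other leukocytes. Red keratinocytes, hepatocytes and neurons mean early embryonic recombination, whereas signal confined to leukocytes, perhaps with endothelium, points to blood precursors.

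Meanwhile, run Cre copy-number ddPCR and a donor backbone PCR on the sire and pups. One clean copy with no cassette implicates the locus itself, so more founders or a reversed cross are unlikely to help.

Also look up the gene in embryo and stem cell datasets, stage by stage from oocyte through cleavage, blastocyst and early post-implantation. A pulse can be over before the blastocyst forms or start only at implantation, so a negative blastocyst or fetal atlas doesn't clear the locus. Early transcripts would support this explanation without proving it.

Hold off on floxed crosses for now. Ai14 recombines unusually easily, but with 98% labeling I wouldn't count on another allele being spared. The quickest fallback is Mcpt5-Cre for connective tissue mast cells, though it largely misses mucosal ones. If you rebuild as CreERT2, include mice without tamoxifen to measure leak.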